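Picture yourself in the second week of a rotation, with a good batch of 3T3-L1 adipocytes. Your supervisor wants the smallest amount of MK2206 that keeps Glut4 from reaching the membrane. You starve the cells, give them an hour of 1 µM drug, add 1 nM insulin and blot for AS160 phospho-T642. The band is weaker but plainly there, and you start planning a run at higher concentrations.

Before you reach for more drug, ask whether any Glut4 is still moving. Under these conditions, a roughly tenfold rise in surface Glut4 can vanish while that band only partly fades. Leftover phosphorylation may correspond to no translocation at all. Keep going until the lane is clean, and you will have overshot.

So watch the transporter. Put in HA-Glut4-GFP, cover 0.01 to 10 µM in half-log steps, and stain surface HA with the membranes intact. Normalize to GFP. At each dose, subtract the drug-only value from the value with insulin, then divide by the same difference in vehicle. Your answer is the lowest dose below a limit you set beforehand, say five percent.

Now, how do you know Akt is responsible? You supply Akt2-W80A, which resists the drug, at roughly native levels. At the same dose, those cells should respond to insulin normally. You want complete block without the mutant and complete recovery with it.

Not every lab sees the same pattern, so run the blot beside the imaging and check for yourself.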